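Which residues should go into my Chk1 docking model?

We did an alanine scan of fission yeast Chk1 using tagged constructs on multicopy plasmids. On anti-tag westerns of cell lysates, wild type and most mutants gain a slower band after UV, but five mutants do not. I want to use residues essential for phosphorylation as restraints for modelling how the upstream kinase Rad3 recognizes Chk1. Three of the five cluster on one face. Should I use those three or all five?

Use neither set yet, because you have not shown that any of the five abolishes phosphorylation. The shifted pool is already a small part of Chk1 expressed from many copies. A substitution that merely shrinks it can erase the visible band, although wild type still shifts on that membrane. Your model would then treat a partial defect as an absolute requirement.

Reclassify all five as follows.

1. Include wild type, S345A and vector-only strains, each with an unirradiated sample. Expose filtered cells to 100 J/m² and let them recover in medium for a period that gives robust wild-type phosphorylation.
2. Make cold bead-beaten extracts in 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, supplemented with orthovanadate and protease inhibitors. Pellet debris at low speed.
3. Capture Chk1 from 10 mg of protein in 500 µL, using a depleting amount of mouse anti-tag antibody found by titration. After an hour rotating at 4°C, add 50 µL of protein A beads for a further hour.
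4. After three washes in the same buffer, boil the beads for five minutes in 120 µL of 2× Laemmli buffer.
5. Resolve two 55 µL portions on 8% gels, probing one for fission yeast Chk1 phospho-S345 and one with rabbit anti-tag antibody.

Any mutant with a repeatable induced phospho-band, however slight, comes off your "essential" list. Keep those lacking the band only when their recovery is near wild type, wild type responds, and S345A and vector are blank on the phospho-blot. Leave poorly recovered mutants unclassified.

This approach has been checked on very few mutants, so compare your calls with UV survival and suspect sensitivity if a negative survives normally. The remaining candidates show no detectable phosphorylation at S345 specifically. Misfolding or failed recruitment could also cause that, so treat them as tentative Rad3 contacts.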